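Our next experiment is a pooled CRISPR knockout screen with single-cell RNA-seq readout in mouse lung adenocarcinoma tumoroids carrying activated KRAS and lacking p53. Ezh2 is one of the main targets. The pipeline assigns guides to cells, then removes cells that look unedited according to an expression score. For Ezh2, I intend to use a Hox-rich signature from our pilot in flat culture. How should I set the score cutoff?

Scoring cells against a known target signature is routine, but here any cutoff is likely to discard real knockouts. Your signature reflects flat culture. In tumoroids, Ezh2-null cells keep residual H3K27me3 over Hox promoters and leave those genes silent, and other monolayer signatures may move the opposite way.

Classify cells by guide identity at first. Separately, introduce each Ezh2 guide into tumoroids and verify depletion of EZH2 protein and total H3K27me3. Profile RNA and H3K27me3 in those cultures against nontargeting controls. Build a replacement score from genes with log fold change above 0.5, FDR below 0.05 and at least a halving of their peak signal. Lineage genes like Foxp2 are the likely members. Prefer those that also rise in sorted null tumors, and calibrate the cutoff on independent, verified knockout and control tumoroids.

Sum raw Hox counts across cells for each guide to help distinguish silence from sparse detection. This also checks a pattern known from only one model. Evaluate any Eed or Suz12 guides separately, because they disable all PRC2.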